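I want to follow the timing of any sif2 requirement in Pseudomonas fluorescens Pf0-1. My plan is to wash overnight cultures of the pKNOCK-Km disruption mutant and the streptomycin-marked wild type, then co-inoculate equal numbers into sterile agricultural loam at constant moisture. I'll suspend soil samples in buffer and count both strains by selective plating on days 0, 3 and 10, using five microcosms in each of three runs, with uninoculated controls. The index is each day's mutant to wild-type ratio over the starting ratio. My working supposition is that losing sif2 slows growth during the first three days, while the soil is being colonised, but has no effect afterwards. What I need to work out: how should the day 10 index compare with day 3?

The day 10 index should be about the same as the day 3 index, with both below 1. An early disadvantage that then ends leaves a lasting deficit, so the index should drop from 1 and then level off.

The index records the accumulated difference between the strains since inoculation. If the wild type increases 100-fold by day 3 and the mutant 25-fold, for example, the index is 0.25. From then on, my supposition has both strains growing or dying at the same rate per cell. Both counts are multiplied by the same factor, so the index stays at 0.25 whether the total population rises, holds or falls.

The mutant should not catch up when the wild type reaches its ceiling. They share one microcosm and draw on the same nutrients, so both stop growing as those run out. Returning to 1 would require the mutant to outperform the wild type later.

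A single-crossover pKNOCK insertion can excise without kanamycin, which would remove cells from the mutant count. Such excision is normally rare, however, and these populations will pass through only roughly ten generations, mostly early. It should shift the ratio far less than ordinary plating error does.

For the analysis, I will use log indices and estimate the change from day 3 to day 10 within each run, then summarise across the three runs with a confidence interval. A clear fall by day 3 followed by a change tightly centred on zero would support an early-only effect. A further fall would indicate a continuing disadvantage, and a rise would indicate a later mutant advantage. A low day 10 index alone would therefore not show that sif2 is still needed at day 10.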